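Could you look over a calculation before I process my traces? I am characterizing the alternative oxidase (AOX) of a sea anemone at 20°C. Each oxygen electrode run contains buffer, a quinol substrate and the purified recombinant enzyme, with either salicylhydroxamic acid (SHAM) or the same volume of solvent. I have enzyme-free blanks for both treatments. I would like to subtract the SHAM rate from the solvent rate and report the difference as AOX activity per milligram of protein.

Go ahead with the subtraction. It becomes unreliable in intact animals, where SHAM alone can raise oxygen consumption and you need to measure what it removes with cyanide present. Your enzyme is purified, so the chamber holds no other oxidase or respiratory pathway that could speed up.

Correct each rate with its own blank, calculate rate(solvent) − rate(SHAM), and divide by the milligrams of enzyme. Reports of SHAM's effects vary between labs and preparations, so confirm with a short dilution series that your dose gives maximal inhibition.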